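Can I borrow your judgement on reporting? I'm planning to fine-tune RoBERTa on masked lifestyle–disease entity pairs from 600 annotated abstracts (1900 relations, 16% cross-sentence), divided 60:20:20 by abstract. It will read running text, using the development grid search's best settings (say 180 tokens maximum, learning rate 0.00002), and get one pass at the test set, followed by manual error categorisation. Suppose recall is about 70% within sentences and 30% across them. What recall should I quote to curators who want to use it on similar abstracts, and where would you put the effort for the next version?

I'll start with the counts. The test set should hold roughly 380 relations, about 320 within sentences and 60 across them. Weighted recall is 0.84 × 70% plus 0.16 × 30%, or about 64%. That leaves roughly 96 misses within sentences and 42 across them.

I wonder whether the 180-token window runs out. At roughly 30 to 50 tokens per sentence, it holds about four sentences, and most cross-sentence pairs should be closer than that. Even if a tenth were silently dropped from scoring, overall recall would be inflated by only about half a point. I'd simply count them as misses.

I also notice that masking assumes the entities have already been found. That is normal for evaluating relation extraction, but the figure should carry that condition, since an automatic tagger would add its own misses.

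I'd quote about 64% recall on similar abstracts with entities identified, give or take roughly five points, alongside precision and both subgroup figures. I'd put the next effort into within-sentence errors, guided by the manual categories, because they make up about 70% of misses. Gaining ten points there adds 8.4 points overall, against 1.6 for the same gain across sentences.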